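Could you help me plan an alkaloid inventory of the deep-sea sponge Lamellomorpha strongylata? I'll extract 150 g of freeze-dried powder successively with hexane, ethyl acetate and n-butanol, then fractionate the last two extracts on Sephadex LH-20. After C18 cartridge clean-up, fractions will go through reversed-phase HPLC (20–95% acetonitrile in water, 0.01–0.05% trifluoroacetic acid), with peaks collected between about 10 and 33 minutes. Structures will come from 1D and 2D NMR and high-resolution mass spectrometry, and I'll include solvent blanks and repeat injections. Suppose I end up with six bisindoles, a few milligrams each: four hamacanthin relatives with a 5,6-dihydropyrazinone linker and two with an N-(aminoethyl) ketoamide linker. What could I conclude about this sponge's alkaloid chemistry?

Your two linker types differ by just one water molecule. The hamacanthin dihydropyrazinone is a cyclic imine, and hydrolysing its C=N bond gives exactly an N-(aminoethyl) ketoamide, 18.011 Da heavier. Aqueous TFA promotes this and protonates the released amine, hindering reclosure.

Is such dilute acid enough? At roughly pH 2–3, half an hour on the column might convert only a little, but collected fractions stay wet and acidic throughout standing and evaporation. That could plausibly yield milligrams. Blanks contain no precursor, repeat injections repeat the chemistry, and NMR would correctly identify the product without revealing its origin.

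Check whether the ketoamides match your cyclic compounds in bromination and indole attachment. Then examine a fresh, rapidly prepared extract by LC-MS in near-neutral ammonium acetate, using the isolates as standards and checking that the open forms survive. Also put a pure cyclic compound through your TFA and drying steps.

You could conclude that the sponge sample contains hamacanthin-type bisindoles, but not that it has six natural products or two biosynthetic families. The two ketoamides are most likely ring-opened isolation artefacts. I would call them native metabolites or precursors only if they appear in extract that has never met acid.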